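Dear colleague,

How can blocking a source give you more of its product? Microbiologists use aminooxyacetate to inhibit an enzyme that makes hydrogen sulfide, yet cultures can release more gas. The drug probably also stops related enzymes that consume sulfide, while other producers carry on.

In dendrites, blocking N-type calcium channels can increase calcium entry. Those channels activate potassium channels that end the spike, so the spike widens and other routes admit more. In both cases, a drug aimed at one contributor appears to release a brake as well, and the measurement reports the sum.

Now to your project.

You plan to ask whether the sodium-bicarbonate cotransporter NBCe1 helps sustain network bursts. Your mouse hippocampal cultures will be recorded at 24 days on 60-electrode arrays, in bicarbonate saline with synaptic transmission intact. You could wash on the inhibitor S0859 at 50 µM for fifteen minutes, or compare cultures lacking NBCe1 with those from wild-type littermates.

Your bursts also reflect a balance, and their brake is GABA. If the drug weakens it, bursting should grow, even if losing transport alone would reduce it. You might conclude that NBCe1 suppresses the very activity it supports.

No analogy could tell you that this drug does so, but in mature cultures 50 µM S0859 can abolish GABA-A currents, starting within two to four minutes, without inhibiting glutamatergic ones. The action appears postsynaptic and, unlike the dendritic coupling, is presumed independent of the intended target.

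So use the knockout. Verify impaired pH recovery, and check that GABA-A conductance is preserved, using focal 30 µM isoguvacine in tetrodotoxin at several voltages. If you try the drug later, include knockout cultures, since any effect that persists there doesn't require NBCe1. Attribute a change in bursting to the transporter only when you can produce it with those receptors still working.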